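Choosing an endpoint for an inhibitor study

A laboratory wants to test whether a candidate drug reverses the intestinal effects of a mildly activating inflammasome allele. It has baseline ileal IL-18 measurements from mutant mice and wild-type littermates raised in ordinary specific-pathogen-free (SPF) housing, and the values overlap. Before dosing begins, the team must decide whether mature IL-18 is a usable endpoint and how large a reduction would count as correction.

A correction target requires knowing how much IL-18 the allele contributes, and these data cannot supply that figure. The microbiota induces the cytokine in every animal, potentially hiding the mutant excess. A fall after dosing could therefore reflect suppression of the normal response to commensals.

The endpoint should first be established in germ-free animals, where wild-type IL-18 becomes very low and an allele-driven signal can survive. Heterozygotes are rederived by embryo transfer and intercrossed in isolators of verified sterility. Both genotypes are then sampled alongside age- and sex-matched SPF counterparts. Whole ileum is assayed in one batch, normalized to protein, and blotted for the mature 18 kDa form.

Masking is estimated as the germ-free genotype difference minus the SPF genotype difference. If the wild-type background drops and mutants retain more cleaved IL-18, the germ-free gap defines full correction for dosing under those conditions.

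Because experience with this design is limited, each line needs its own four-group check. Some alleles may require microbial ligands, and correcting cleavage does not by itself demonstrate benefit against disease.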